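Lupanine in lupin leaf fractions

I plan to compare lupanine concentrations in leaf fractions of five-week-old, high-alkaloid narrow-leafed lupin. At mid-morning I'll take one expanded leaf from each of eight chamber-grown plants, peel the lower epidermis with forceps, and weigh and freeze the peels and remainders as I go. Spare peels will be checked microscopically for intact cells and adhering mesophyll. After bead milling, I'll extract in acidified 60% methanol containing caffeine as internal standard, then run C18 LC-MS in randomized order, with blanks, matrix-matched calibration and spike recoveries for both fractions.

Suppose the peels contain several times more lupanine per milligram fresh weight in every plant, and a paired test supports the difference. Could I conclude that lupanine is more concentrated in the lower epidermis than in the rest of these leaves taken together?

Comparing tissues per milligram fresh weight works best with bulky samples that keep their water and contents during handling. An epidermal peel is roughly one cell layer thick, so the first concern is evaporation, which would lower its weight and inflate the apparent concentration. However, a threefold enrichment from drying alone would require losing two thirds of the original mass. That could happen to strips left on the bench, but is unlikely for every sample when each is weighed and frozen as collected. Modest drying would affect the size of the ratio without explaining it away.

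Peeling also assumes that the tissue separates cleanly, and narrow lupin leaflets may strip less readily than broad bean leaves. Ruptured cells would lose vacuolar lupanine, while adhering mesophyll would pull the two measurements together. Both would generally weaken a real enrichment. Sap picked up from damaged neighboring cells could contribute alkaloid, but a thin smear is unlikely to raise the whole peel to several times the concentration of the remainder. The spare peels will show whether damage or carryover is substantial.

The analysis could mislead if the chlorophyll-rich remainder suppressed ionization or retained lupanine more strongly than the peel. Caffeine would not necessarily correct this, because it is much less basic and elutes differently. Matrix-matched calibration and spike recoveries in both fractions address that weakness, while milling in acidified aqueous methanol should readily release a soluble, protonated alkaloid. Lupin is not expected to contribute caffeine of its own.

Finally, the remainder contains the upper epidermis and veins, which may also be rich in lupanine. This would complicate a claim about mesophyll or the site of synthesis, but the proposed comparison explicitly pools everything else.

None of these risks is likely to produce a consistent, severalfold difference. It is reasonable to proceed as planned and conclude, with good confidence, that lupanine is more concentrated in the lower epidermis than in the rest of these leaves taken together.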